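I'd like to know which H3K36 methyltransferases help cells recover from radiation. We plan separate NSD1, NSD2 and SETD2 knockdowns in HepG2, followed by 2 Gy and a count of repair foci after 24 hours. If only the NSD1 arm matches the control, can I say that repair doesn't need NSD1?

That reading assumes that a standard background is ordinary in a respect you haven't examined. Its own peculiarities can then be blamed on whatever you test. E. coli K-12, for example, has leftover sugar-building genes that can make a foreign sugar-attachment pathway look inefficient.

Your peculiarity is a shortage: NSD1 mRNA in HepG2 is around 1% of TBP or lower. You would probably be comparing two cultures that both have next to none, and dismissing an enzyme that might matter elsewhere.

Confirm expression of all three in your stock before irradiating anything. Use RT-qPCR and western blots beside a positive line, looking for correctly sized bands that vanish on knockdown. If NSD1 is undetectable, test it in an expressing line, or restore it alongside a catalytically inactive control.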